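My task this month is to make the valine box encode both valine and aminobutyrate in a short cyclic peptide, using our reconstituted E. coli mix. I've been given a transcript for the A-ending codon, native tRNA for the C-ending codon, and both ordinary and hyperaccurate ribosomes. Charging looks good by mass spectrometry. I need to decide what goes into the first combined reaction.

I'd be pitting a transcript against a fully modified rival, which might take its codon even while mispaired. I'll transcribe the C-ending reader too, so they compete on similar terms. I'll also choose the hyperaccurate ribosomes to curb third-position G:A reading, with the anticodon base written first. They still pass C:A, so any G-ending reader I add should certainly be a transcript.

Valine may still split imperfectly. I'll test equally charged, isotopically distinguished tRNAs together on each codon, with recharging prevented, and assign codons by each reader's fraction of the corrected peptide intensity.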